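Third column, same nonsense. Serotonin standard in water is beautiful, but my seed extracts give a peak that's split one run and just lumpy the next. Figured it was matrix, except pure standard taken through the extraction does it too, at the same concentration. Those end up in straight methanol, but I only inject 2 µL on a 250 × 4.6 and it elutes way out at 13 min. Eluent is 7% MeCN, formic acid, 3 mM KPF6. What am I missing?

It's almost certainly the methanol combined with only 3 mM KPF6, even at 2 µL. That volume would normally be harmless, but serotonin's retention here depends on a small supply of hexafluorophosphate. The methanol plug probably disturbs that equilibrium as it passes, and late elution doesn't undo the damage. A new column would behave the same way.

1. Confirm it by making unextracted standard in water and in methanol at the same concentration, then overlaying about six injections of each. Only the methanol one should misbehave.
2. Dry the extracts under nitrogen at 30 to 35 °C and redissolve in eluent or 0.1% aqueous formic acid. Spin out any seed oil or solids, and check recovery with a spiked sample.
3. If you have signal to spare, try diluting tenfold with aqueous formic acid instead. Start at 2 µL, since injecting 20 µL puts the same amount of methanol back.
4. To keep the extracts in methanol, try about 20 mM KPF6, adding MeCN to offset the longer retention. If the eluent must stay, try 0.5 µL. The safe limits are uncertain, so repeat the overlay either way.

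If the unextracted methanol standard looks fine, the extraction is contributing something, most likely acid, base or salt. Spike a finished extraction blank with serotonin: a bad peak calls for pH adjustment or desalting, while a good one points to degradation during the workup.

Serotonin oxidizes readily, so use amber vials, keep it cold and acidic, and redissolve as soon as the tubes are dry. Hang on to those first two columns, as they're probably fine.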